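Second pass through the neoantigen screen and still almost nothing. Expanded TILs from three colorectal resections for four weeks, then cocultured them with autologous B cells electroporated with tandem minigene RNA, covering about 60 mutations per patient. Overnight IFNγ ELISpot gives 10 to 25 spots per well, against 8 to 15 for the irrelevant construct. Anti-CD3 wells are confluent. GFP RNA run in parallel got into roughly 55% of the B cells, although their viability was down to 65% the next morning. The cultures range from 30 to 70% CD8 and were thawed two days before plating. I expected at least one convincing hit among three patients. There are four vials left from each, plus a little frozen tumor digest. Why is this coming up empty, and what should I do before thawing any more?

My best bet is that reactive clones are too rare after four weeks' expansion. They often start below 1% in colorectal TILs, and bystanders outgrow them. Poor presentation comes next, since GFP shows delivery but not processing. Third, there may be little to find, particularly in mismatch-repair-proficient tumors with only 60 mutations sampled.

Before thawing, test presentation by putting a known CMV or flu epitope in your minigene backbone and using HLA-matched specific T cells. Compare electroporated with peptide-pulsed B cells. If only peptide works, try gentler electroporation, modified RNA or dendritic cells. Check for a class II targeting sequence too, as you could be missing CD4 responses. Pooled 25-mers at 1 to 5 µg/mL each, pulsed overnight, cover that gap.

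Then thaw one vial from one patient, prioritizing any mismatch-repair-deficient case. Rest it for two days in little or no IL-2, coculture overnight with minigenes and peptides separately, and sort CD137-positive or OX40-positive cells. Expand for two weeks and retest, keeping constructs separate. Any construct that gave 20 to 25 spots in both passes goes first.

Save the digest for sorting PD-1-positive, CD39-positive T cells for single-cell TCR sequencing. Testing those receptors in donor cells is your best fallback because it bypasses expansion, and comparing them with the cultures' repertoire shows whether the clones were lost.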